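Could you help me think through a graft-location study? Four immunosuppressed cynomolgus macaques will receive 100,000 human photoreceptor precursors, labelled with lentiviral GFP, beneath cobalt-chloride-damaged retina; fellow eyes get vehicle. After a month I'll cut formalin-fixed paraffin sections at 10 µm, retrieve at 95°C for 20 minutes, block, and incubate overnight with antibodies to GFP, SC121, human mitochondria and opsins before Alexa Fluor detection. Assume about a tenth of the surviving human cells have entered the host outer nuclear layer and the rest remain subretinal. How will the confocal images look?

Let's start with what the microscope detects, which is antibody bound to protein, plus anything that glows by itself. Paraffin processing largely destroys native GFP fluorescence, but retrieval and anti-GFP staining should recover the label. Opsin antibodies will stain surviving macaque photoreceptors too, so we use them for cell type and rely on the other three markers for origin.

Now suppose no human cells survived. We would still see autofluorescence from pigment epithelium and from macrophages clearing the damage, and perhaps some macaque cross-reaction from a human marker, particularly the mitochondrial one. To mislead us, these would have to produce nucleated cell profiles positive for GFP and both human markers. That is unlikely, because lipofuscin is granular and glows across channels, while cross-reaction would also appear away from the graft and in the vehicle eye, without GFP.

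Next, suppose the cells survived but none entered the outer nuclear layer. Donor photoreceptors can pass cytoplasmic material to host photoreceptors, so we could see some labelled host cells there. To rival the real entrants, transfer would have to give about one convincingly triple-labelled host cell for every ten donor cells. That seems unlikely across species in a depleted layer after a month, although these markers are all cytoplasmic and cannot settle every individual cell. A human-specific DNA probe would do that if we wanted to claim integration.

On your assumption, we should see a patch or clumps of cells positive for GFP, SC121 and punctate human mitochondria in the subretinal space near the injection. Roughly one labelled cell in ten will lie within the thinned host outer nuclear layer, singly or in small groups, so some sections will show none. Some donor cells should express opsin, probably without well-formed outer segments. Vehicle eyes should show residual host opsin and background, but no triple-labelled cells.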